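Fluorescent reporter viruses are meant to show which cultured cells are infected. With a virus that fuses and kills cells, however, dying cells stop glowing, and the furthest advanced infections register as none. Looking for clustered nuclei recovers those still attached. Any assay can err this way if damage switches off its means of detection.

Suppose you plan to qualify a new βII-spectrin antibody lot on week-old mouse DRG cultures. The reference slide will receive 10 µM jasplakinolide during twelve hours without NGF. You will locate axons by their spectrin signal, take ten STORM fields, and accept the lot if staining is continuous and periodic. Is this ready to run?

The reference has had a treatment that could remove the detection signal, and places without signal get missed or misread. Bare axon stretches correspond to the dark cells. Skip them and the reference looks perfect. Notice them and you may reject a good antibody.

Unlike the fading of dying cells, these gaps are unexplained. At this dose, jasplakinolide leaves most regions periodic but depletes some of spectrin, whereas withdrawal alone disturbs order and spares coverage. Revise the plan as follows.

1. Use untreated, NGF-fed cultures as the reference, staining sister slides with each lot.
2. Choose axons by βIII-tubulin, at least 3 mm from the cell bodies. Limited evidence suggests that healthy proximal axons are weakly periodic.
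3. Compare lots separately for STORM periodicity and for the fraction of tubulin length carrying spectrin.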